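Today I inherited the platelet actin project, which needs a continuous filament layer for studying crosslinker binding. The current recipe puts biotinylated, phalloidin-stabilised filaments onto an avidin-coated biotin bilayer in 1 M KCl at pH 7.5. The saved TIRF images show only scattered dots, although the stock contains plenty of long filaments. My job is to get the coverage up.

The obvious move is to add more actin, but those dots may be barely attached filaments. Positive avidin pulls negative actin within reach of its biotin pockets, and this much salt screens that pull. I will look for waving filaments in widefield, then reload at 50 mM KCl. High salt suits acidic native streptavidin, while neutravidin tolerates either condition. These pairings are largely qualitative, so I will confirm coverage myself. I will also run unbiotinylated filaments alongside, because a full surface could reflect plain sticking.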